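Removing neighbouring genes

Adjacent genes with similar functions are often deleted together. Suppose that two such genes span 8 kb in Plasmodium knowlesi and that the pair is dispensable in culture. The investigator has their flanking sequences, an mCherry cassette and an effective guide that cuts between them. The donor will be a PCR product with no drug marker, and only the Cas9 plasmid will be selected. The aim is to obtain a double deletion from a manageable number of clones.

Keep the single guide and build homology arms of at least 800 bp. Experience elsewhere suggests cutting twice, but in P. knowlesi the edited fraction declines gently with distance, probably because unrepaired parasites die. Longer arms recover much of the loss. At 5 kb from the cut, 800 bp arms should leave about half the survivors edited, whereas 400 bp arms leave a small minority.

Plan on 8-12 clones, but count red parasites after recovery first. Supporting evidence is sparse, and distances beyond 5 kb remain untested.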